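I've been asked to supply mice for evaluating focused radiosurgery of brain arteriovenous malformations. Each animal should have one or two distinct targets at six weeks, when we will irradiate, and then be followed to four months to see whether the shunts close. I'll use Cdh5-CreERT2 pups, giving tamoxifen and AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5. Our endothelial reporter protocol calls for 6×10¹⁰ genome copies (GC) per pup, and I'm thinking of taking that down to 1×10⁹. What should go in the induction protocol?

I need to work backwards from the number of targets. The reporter dose is meant for widespread expression, and with this KRAS vector it kills mice by P20. My sixtyfold cut sounds cautious, but 1×10⁹ GC still gives dozens of lesions and shortens survival. I would be irradiating one malformation while all the others put the animal at risk, and deaths would tell me little about the treatment.

The amount of mutant vector drives both burden and mortality. Just 3×10⁷ GC per pup gives about two lesions at six weeks, and the mice reach adulthood. These are true malformations with feeding arteries and draining veins, which is what we need to aim at. The best dose could sit a little to either side, and our lot might run strong or weak, so I'll proceed in this order.

1. I'll dilute the stock to deliver 3×10⁷ GC per pup and inject two litters retro-orbitally under anaesthesia at P5. Each pup also gets 100 µg tamoxifen in corn oil subcutaneously.
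2. I'll give control pups empty vector and tamoxifen, which produces no lesions.
3. I'll record every death and count lesions at P42. The dose doesn't determine where they form, so I must survey whole brains, and each experimental mouse will need mapping before we aim the beam.
4. I'll accept the dose if most mice survive with one to three lesions. If brains are crowded or mice die early, I'll repeat at about 1×10⁷ GC. If most brains are clear, I'll try about 1×10⁸ GC.
5. I'll keep some pilot animals unirradiated to four months, since a count at six weeks can't tell me whether they will last through our follow-up.

I'm booking the two pilot litters at 3×10⁷ GC, and I'll reserve irradiator time once they meet the target.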